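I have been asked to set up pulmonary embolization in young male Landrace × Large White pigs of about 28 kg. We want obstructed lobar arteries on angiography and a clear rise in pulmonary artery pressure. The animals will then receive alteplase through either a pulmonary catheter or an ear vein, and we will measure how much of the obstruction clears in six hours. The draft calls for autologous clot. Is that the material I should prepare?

My first thought is whether clot will give enough disease. If I needed these pigs to have blocked large arteries and a mean pulmonary pressure near 50 mmHg a month after embolization, I would use 15 cm strands of silk suture, delivered over three weekly sessions. Silk does that without help from clot or drugs.

But our endpoint is clearance by alteplase. The drug activates plasminogen, and the resulting plasmin digests fibrin. It cannot dissolve suture. A silk plug would stay in the artery whichever route we used, and could hide a real difference between the routes. The fact that clot can be lysed is exactly what this job requires, and persistence for weeks has no bearing on a six-hour experiment.

So I will draw blood from each pig, let it clot under standard conditions, and cut emboli to a consistent size. I will record angiograms and pressures at baseline, after embolization and after treatment, with the route assigned at random. Autologous clot stays in the protocol.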